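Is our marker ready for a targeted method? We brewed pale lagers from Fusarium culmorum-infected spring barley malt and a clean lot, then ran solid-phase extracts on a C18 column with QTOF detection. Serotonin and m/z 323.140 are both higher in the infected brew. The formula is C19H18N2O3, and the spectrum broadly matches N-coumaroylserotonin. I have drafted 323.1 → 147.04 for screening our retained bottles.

Your draft could return blanks for bottles that contain the marker. In this kind of beer, the feature can give cinnamoyl at 131.050 where coumaroylserotonin gives 147.044. The difference is one oxygen, which sits on the amine half instead. The formula stays the same, and neither the serotonin increase nor a broad match distinguishes the two.

Reopen your QTOF spectrum and look for 131.05, corresponding to a neutral loss of 192.09. If it is the acyl ion, make 323.1 → 131.05 your main transition. Try 103.05 and 77.04 as qualifiers, setting collision energies with the infected lager extract. Leave the 147.04 channel on while you spike in authentic coumaroylserotonin. A separate peak in that channel shows that your marker is something else.

Before screening bottles, verify that the new transitions align with the original feature and are weaker in the clean lager. This matters because the assignment is not established across cultivars or isolates. Give relative responses for a putative oxygenated cinnamoyl-serotonin derivative, since the amine's exact structure is unknown.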